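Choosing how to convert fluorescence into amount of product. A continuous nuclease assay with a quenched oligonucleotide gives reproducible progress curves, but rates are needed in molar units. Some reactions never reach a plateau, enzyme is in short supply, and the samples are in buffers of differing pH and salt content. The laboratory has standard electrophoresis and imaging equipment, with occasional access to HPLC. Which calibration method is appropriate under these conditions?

Use a product standard curve in each buffer, and check it once against a denaturing gel. This needs little enzyme and does not require reactions to plateau.

Buy the labelled fragment that cleavage would produce, since neighbouring bases affect brightness and free dye is a poor substitute. Mix it with intact substrate to represent 0, 5, 10, 25, 50 and 100% cleavage, keeping total fluorophore at the assay concentration. Match the plate, volume, temperature and gain to your assay. Separate curves matter because fluorescein dims below about pH 7.5 and salt alters quenching.

Divide each initial slope, after subtracting no-enzyme drift, by the calibration slope in fluorescence per nM product. This gives nM per minute. Use roughly the first 10% of cleavage.

For the check, stop a few wells with formamide and excess EDTA immediately after reading, then run a 15 to 20% urea gel. Quantify product against standards on that gel, because any quenching of the intact band makes simple band ratios overestimate cleavage. Do not correct the bands with your solution quenching factor. BHQ1, for one, can lose most of its quenching in the gel, so that correction can greatly underestimate cleavage.

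If you cannot buy the fragment, or the enzyme cuts at several sites, digest one concentrated batch with a cheap nuclease, confirm completion by gel, and dilute it into each buffer. Very short fragments may differ in brightness from your real product, so use your HPLC time to verify conversion in a few partial reactions.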